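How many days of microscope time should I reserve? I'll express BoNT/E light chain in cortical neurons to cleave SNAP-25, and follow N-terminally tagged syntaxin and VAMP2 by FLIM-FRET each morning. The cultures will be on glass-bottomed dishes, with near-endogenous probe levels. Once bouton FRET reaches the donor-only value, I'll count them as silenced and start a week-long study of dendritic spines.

**Best answer**

Your start date depends on a molecular marker disappearing along with a function. When the function needs more than the marker does, the marker can stay on after it has stopped. Certain mutant mice, for example, still have liver cells staining for the enzyme that activates carbon tetrachloride, yet a dose causes no detectable injury.

Here FRET needs two SNAREs close together, whereas release needs all three working. You would keep scoring silent cultures as active, and postpone the spine study while they aged.

Don't wait for blank boutons. After SNAP-25 cleavage, syntaxin and VAMP2 remain about 16% bound there, probably as binary complexes promoted by the active zone. That is several points above the untreated bouton-minus-shaft difference. Post-fusion cis complexes do clear, taking shaft FRET to near background after a day or two of block.

Reserve a baseline session and sessions one and two days after the light chain takes effect, plus a spare. Start when shafts approach background and a sister dish shows loss of intact SNAP-25, even though the boutons are still hotspots.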